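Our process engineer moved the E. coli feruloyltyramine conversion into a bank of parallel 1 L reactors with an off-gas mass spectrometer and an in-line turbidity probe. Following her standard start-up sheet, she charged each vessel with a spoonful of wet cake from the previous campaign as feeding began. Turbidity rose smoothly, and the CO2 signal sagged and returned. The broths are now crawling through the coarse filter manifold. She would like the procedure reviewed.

Smooth traces like these arise when added cake provides a surface on which new product deposits, so that little supersaturation develops. That is the textbook purpose of seeding, but in this broth it can impair filtration, whether the seed is crude or pure. It may speed the return of respiration, yet the initial sag remains and the titer does not improve. Different instruments do not alter this.

She should revise the sheet as follows.

1. Delete the cake addition, and clean old solid from the vessels. This is the change that matters most.
2. Express the enzymes in defined salts medium at pH 7. With the OD600 at 50–75 and the temperature at 22–28 °C, supply about 5 mM/h ferulic acid plus tyramine in 10% excess.
3. Take no action when soluble product climbs to 1.4–2 mM. Spontaneous precipitation will bring it down to roughly 0.2 mM.
4. Track carbon transfer with the spectrometer, tolerating a loss of about half for 0.5–5 hours. If it stays down and substrate builds up, reduce the feed in a young run or end an old one. Doubling the feed rate risks early collapse.
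5. Quantify solids by HPLC, subtracting the supernatant concentration from that of whole broth dissolved in pH 11 buffer.
6. Draw each broth through 16–40 µm sintered glass straight away, because chilled storage for over two days also hinders flow.
7. Rinse each cake with one or two 30–50 mL portions of 2% HCl, then dry it. Check losses to the filtrate and purity by both weight and peak area.

The observations on seeding are sparse and qualitative, and the idea that it creates many small particles is unverified. Her parallel vessels allow a direct check of filtration time and recovery with and without cake. Any other product will need its own test, since some related amides clog filters regardless.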